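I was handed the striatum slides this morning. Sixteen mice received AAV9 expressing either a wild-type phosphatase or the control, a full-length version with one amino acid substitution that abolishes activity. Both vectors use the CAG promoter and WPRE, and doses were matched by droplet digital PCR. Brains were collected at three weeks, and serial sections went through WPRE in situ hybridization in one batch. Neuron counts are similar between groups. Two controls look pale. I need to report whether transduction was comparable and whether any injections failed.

My first thought is ordinary densitometry. Is there any reason these transcripts would give different signal for the same delivery?

There would be if the control lacked an open reading frame. Such RNA tends to give weak puncta while its coding partner fills cells, probably because of nuclear retention or faster decay. A pale control could then be perfectly well injected. But this control encodes a full-length protein. Losing enzyme activity doesn't make its message non-coding, and the two RNAs are nearly identical. I can compare density as usual, and those two pale animals deserve a real look.

Here is my order of work.

1. I'll have the slides coded and choose the same rostrocaudal levels from every mouse.
2. I'll image them with fixed settings, checking that the strongest sections aren't saturated.
3. I'll outline the striatum from anatomical landmarks, measure mean optical density, and subtract the background from uninjected tissue.
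4. I'll average the sections to get one value per mouse, since the mouse is the experimental unit.
5. I'll check needle placement and apply the lab's existing minimum-signal criterion to both groups alike.
6. For any mouse that falls short, I'll stain adjacent sections with WPRE and a housekeeping probe. Poor housekeeping signal would point to the tissue or assay. Good housekeeping signal with persistently weak WPRE would point to poor delivery, perhaps from reflux.
7. After decoding, I'll plot every animal and report the ratio of group means with its confidence interval, both with and without exclusions.

If that interval sits within the tolerance agreed for the project, I'll call transduction comparable. If the controls really are lower, I'll report a possible delivery imbalance and check the surgery records and vector aliquots. The pale pair will pass or fail by the same rule as everyone else.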